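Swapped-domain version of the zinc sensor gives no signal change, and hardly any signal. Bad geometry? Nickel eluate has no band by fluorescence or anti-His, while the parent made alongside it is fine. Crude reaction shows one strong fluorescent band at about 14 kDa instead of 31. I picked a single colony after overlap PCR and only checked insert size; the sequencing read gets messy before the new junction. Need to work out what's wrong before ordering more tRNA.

My best bet is a bad clone, with a frameshift or premature stop near the new junction. Geometry hasn't been tested yet, because I haven't made full-length protein. A fluorescent 14 kDa product means the dye is going in but the chain ends after roughly 125 residues, losing a C-terminal His tag and leaving nothing in the eluate. The parent worked alongside it, so the tRNA and extract are fine.

The possibilities, in order, are these:

- Overlap PCR or a primer introduced a small indel or stop, which a size check would miss. The messy read could also mean that the colony carried two plasmids. Retransforming diluted plasmid and screening fresh colonies should separate them, though I'll need to rebuild if all carry the error.
- I designed the junction out of frame or carried over a domain's stop codon. Every clone would then fail, and I'd need corrected primers.
- The new linker is being cleaved. This only becomes likely if the sequence is clean, and I'd expect a His-tagged fragment in the crude reaction. I'd try protease inhibitors, a reconstituted translation system or a different linker.

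Today I'll translate the intended sequence from the actual primers, see whether residue 125 or so falls near the junction, and reopen the chromatogram. Clean peaks that suddenly double suggest mixed templates with an indel, while a gradual fade is just a poor read. An anti-His blot of the leftover crude reaction will check for cleavage.

Then I'll miniprep four to six well-separated colonies and get whole-plasmid sequencing, or reads from both ends, checking the labelling codon, both sides of the junction and the tag frame. If none is right, I'll order the gene synthesised.

The tRNA order can wait. I can test expression without it using a version with a sense codon at the labelling site, then run one small labelled reaction beside the parent. If that gives a fluorescent 31 kDa band that purifies but still ignores zinc, after an EDTA baseline, it's time to vary linkers and dye position.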